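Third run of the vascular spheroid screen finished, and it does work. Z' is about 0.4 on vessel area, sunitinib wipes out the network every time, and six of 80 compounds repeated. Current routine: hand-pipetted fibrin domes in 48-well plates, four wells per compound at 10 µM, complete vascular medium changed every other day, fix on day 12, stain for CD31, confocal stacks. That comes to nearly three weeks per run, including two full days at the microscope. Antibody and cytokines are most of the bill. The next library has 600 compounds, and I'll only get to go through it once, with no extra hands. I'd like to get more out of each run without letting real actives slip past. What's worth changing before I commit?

With only one pass, I'd screen both with and without added VEGF and FGF2. Stem cell spheroids can form networks unaided, with less outward sprouting, and a compound can abolish vessels in one medium yet spare them in the other. Halving or dropping the cytokines throughout could therefore lose actives even if controls look normal.

The biggest saving is moving to 96-well imaging plates, with two wells per compound per medium. Split duplicates across plates, each carrying both media with their own controls. That means about 60 plates with the outer wells unused, or 30 with one well per medium, which risks missing weak hits. With Z' at 0.4, I'd keep duplicates and avoid pooling compounds. Flat gels of 40 to 50 µL, cast with a multichannel from small, cold batches, should save both medium and handling.

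Next, I'd replace full confocal stacks with 4x widefield images or a few confocal planes, analysed automatically. Reanalysing existing stacks at lower resolution is a free first check. Fluorescent UEA-I lectin is a cheap, one-step substitute for CD31 staining, with titrated, directly conjugated antibody as the fallback.

Fixing on day 7 or 8 is worth testing, but could narrow the assay window or hide slow actives. I'd compare these changes with current conditions in one bridging run, using DMSO, the six hits, some inactives and a sunitinib dilution series. A shortcut stays only if Z' holds and the weakest hits still show in complete medium, since full-dose sunitinib will pass almost anything. If your line won't form networks unsupplemented, use the lowest supplementation that works.

For the screen itself, I'd stay at 10 µM, use single reagent lots and stagger manageable batches. Anything beyond about two standard deviations from its own medium's vehicle in any well goes forward to a four-well retest, with a viability check, so some of each compound needs holding back.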